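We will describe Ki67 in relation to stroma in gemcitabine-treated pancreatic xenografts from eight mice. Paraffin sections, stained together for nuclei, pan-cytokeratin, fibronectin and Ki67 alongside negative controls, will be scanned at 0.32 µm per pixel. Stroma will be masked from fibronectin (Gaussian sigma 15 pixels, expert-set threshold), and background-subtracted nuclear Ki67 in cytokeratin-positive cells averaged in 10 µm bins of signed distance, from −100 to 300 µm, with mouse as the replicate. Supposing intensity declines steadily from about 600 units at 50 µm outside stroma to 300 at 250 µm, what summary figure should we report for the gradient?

The stromal border, and hence every distance, depends on the smoothing width and fibronectin threshold. A sigma of 15 pixels is 4.8 µm, about half a bin and small beside the 200 µm span of the decline. A reasonable change in threshold would move the border by roughly a few micrometres, shifting the curve sideways while leaving its slope essentially intact. Even a 10 µm shift would change the reading at a given distance by only 15 units, against a fall of 300. The interval also begins about ten sigmas from the border, well beyond edge blurring, so these settings would not explain the trend.

We will therefore report a gradient of **about −1.5 intensity units per µm**, or −15 units per bin, between 50 and 250 µm outside stroma. We will fit this slope for each mouse and give the mean and 95% confidence interval across the eight. In these gemcitabine-treated xenografts, mean nuclear Ki67 intensity in cancer cells is higher near stroma and halves over that interval.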